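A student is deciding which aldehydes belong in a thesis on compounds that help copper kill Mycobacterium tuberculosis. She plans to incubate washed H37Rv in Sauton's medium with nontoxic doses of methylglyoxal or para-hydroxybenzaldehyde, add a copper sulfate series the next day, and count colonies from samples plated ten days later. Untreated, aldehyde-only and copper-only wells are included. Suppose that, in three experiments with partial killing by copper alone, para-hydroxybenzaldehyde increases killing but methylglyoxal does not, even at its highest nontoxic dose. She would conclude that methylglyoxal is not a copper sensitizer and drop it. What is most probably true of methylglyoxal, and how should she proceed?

Partial killing by copper alone leaves room to detect sensitization, and the para-hydroxybenzaldehyde result shows that the assay can reveal it. Three experiments make chance an unattractive explanation. Washed cells in albumin-free Sauton's medium also largely remove the concern that added protein is soaking up copper or aldehyde.

The comparison still assumes that both aldehydes, or their effects, remain when copper arrives a day later. Para-hydroxybenzaldehyde is a relatively stable aromatic compound. Methylglyoxal is a highly reactive dicarbonyl that attacks thiols and amino groups, and Sauton's medium contains abundant asparagine. It is also a normal metabolic by-product that cells are equipped to detoxify. A tolerated dose could largely disappear overnight, leaving time for thiol pools and copper defenses to recover.

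Reaching the highest nontoxic dose does not resolve this, because that dose may be harmless precisely because it is cleared quickly. Nor does the ten-day incubation help if the two stresses never overlap. Meanwhile, there is a plausible route to sensitization, since copper resistance in this organism involves cysteine-dependent proteins, including the metallothionein MymT, that a thiol-reactive aldehyde could impair.

On balance, methylglyoxal is more likely than not a copper sensitizer whose short-lived effect this schedule misses, although the present result cannot establish that. She should keep it and repeat the experiment with methylglyoxal and copper added at the same time, retaining the existing controls and para-hydroxybenzaldehyde. The aldehyde-only wells should confirm that the dose remains nontoxic on the new schedule. If simultaneous exposure also adds no killing, dropping it as inactive under these conditions would be justified.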